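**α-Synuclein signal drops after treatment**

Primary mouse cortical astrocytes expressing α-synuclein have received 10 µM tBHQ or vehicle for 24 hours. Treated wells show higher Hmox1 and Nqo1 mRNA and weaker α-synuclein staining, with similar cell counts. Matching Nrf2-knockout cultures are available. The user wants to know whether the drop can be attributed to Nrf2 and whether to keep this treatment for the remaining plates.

These cells are astrocytes, which express Nrf2 without de-repression and have strong antioxidant defences. Lower α-synuclein is their expected response to 10 µM tBHQ.

The compound becomes misleading in cortical neurons. There, even once trichostatin A has de-repressed Nrf2, it can induce target genes while raising the stress gene Jun and leaving α-synuclein unchanged, possibly because oxidative stress cancels the gain. Neuronal work therefore calls for comparing activators for stress at matched Nrf2 activation. That concern does not apply to these cultures, so keep tBHQ and finish with the ordinary controls.

1. Repeat vehicle and tBHQ treatment in independent preparations, using identical staining and imaging settings.
2. Subtract background and express α-synuclein signal per cell.
3. Treat the knockout astrocytes in parallel, comparing each genotype with its own vehicle and checking cell counts.

If target induction and the α-synuclein decrease are lost in the knockout, report an Nrf2-dependent reduction in astrocytes. Describe it as reduced protein burden, since staining does not measure how fast the protein is degraded.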